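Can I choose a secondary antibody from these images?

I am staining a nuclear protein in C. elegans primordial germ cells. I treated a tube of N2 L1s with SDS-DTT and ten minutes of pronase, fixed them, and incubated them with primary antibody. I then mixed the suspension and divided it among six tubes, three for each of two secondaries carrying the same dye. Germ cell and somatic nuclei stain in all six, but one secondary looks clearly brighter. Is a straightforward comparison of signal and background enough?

**Best answer:** Yes. Brightness after pronase treatment can mislead when you compare different strains, because some open in about 7 minutes while others take 15–30 or fail to open. In that setting, you would monitor each digestion and stop it at the first increase in fragments and single cells.

Your six samples came from one strain in one digestion, and you divided them after fixation. Individual larvae will vary in permeability, but mixing spreads that variation across both groups. Digestion gives neither secondary a systematic advantage, so carry on with the usual comparison.

1. Confirm that both secondaries were used at their intended working concentrations, with matching incubations, washes and mounting medium.
2. Use images taken at identical settings, without saturated pixels. If you need to collect more, alternate between the groups during the session.
3. Hide the tube labels and select worms by a rule unrelated to brightness, such as taking every animal whose germ cells are identifiable and still in place.
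4. Measure the mean intensity of each germ cell nucleus in its central slice, along with a nearby area of tissue that should lack the protein.
5. Calculate net signal as nuclear intensity minus background. Calculate contrast as net signal divided by background, since a reagent that brightens everything may be no improvement.
6. Average within each worm and then within each tube. Plot the three tube means for each secondary, and see whether the gap between reagents is large relative to the scatter among tubes. These are technical replicates, so they describe performance on this preparation.
7. If you have not already done so, run each secondary on larvae without primary antibody to check that it does not label nuclei by itself.

If the brighter secondary also gives equal or better contrast and a clean control, choose it. You have no reason to redo the digestion for this decision.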